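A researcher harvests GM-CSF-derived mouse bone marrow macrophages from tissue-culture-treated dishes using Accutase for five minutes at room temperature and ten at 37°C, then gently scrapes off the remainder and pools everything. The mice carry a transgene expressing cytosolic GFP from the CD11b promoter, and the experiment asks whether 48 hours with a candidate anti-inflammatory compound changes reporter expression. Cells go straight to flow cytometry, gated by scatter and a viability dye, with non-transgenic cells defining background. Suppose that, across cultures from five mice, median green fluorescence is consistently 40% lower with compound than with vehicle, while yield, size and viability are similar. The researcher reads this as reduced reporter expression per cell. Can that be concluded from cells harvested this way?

The quantity measured is GFP retained inside each gated cell, so the issue is whether anything between the dish and the detector could lower it selectively in treated cultures.

The first exposure is to Accutase. Its proteases can trim surface proteins, which would matter for antibody staining, but they cannot reach cytosolic GFP through an intact membrane. GFP also turns over across many hours, so a transcriptional response to fifteen minutes of detachment should barely alter the existing pool.

Next, cells could be left behind. If the compound changed adhesion, an incomplete harvest could select different populations in the two arms. Scraping off the remainder and pooling everything closes that route, and the similar yields agree.

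Scraping itself can tear membranes and release soluble GFP. Cells that stay open take up the viability dye and are excluded, but cells that reseal could pass as live and dim. To explain the result, however, a large share of treated cells would have to lose much of their GFP, over and above any loss in controls. For a cell of about 2,000 cubic micrometres, diffusive loss of 40% requires something like a micrometre-wide hole open for tens of seconds. Injury that severe and widespread should also kill some cells or alter their scatter. Similar viability, size and yield, after gentle scraping of only the remainder, make this a poor explanation.

The cells then go straight to the cytometer, with no fixation or permeabilisation to extract or damage the protein. Similar size argues against treated cells simply holding less cytoplasm. Non-transgenic cells establish how much signal is autofluorescence, and any green fluorescence from the compound would oppose the observed fall. Direct quenching is unlikely because the chromophore is shielded within the protein, and dimming by acidity would require a substantial, sustained fall in cytosolic pH in washed, viable cells.

Finally, consistency across five mice makes a chance difference in handling unlikely. The measurement concerns the reporter, and does not by itself establish a change in endogenous CD11b or the mechanism of the reduction.

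The researcher can therefore reasonably conclude that the compound reduces reporter expression per cell, and the harvest needs no change.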